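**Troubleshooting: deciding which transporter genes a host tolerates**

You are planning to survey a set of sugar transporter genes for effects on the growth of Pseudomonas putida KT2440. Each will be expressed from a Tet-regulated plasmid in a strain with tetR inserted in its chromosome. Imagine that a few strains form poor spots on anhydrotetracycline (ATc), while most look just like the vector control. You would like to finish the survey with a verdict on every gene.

**What can go wrong**

Healthy spots show only that established cells tolerate whatever amount of protein induction supplies. Among mycobacterial vapC genes on pSE100, that test overlooks Rv3320c, which depresses transformation of Mycobacterium smegmatis by three orders of magnitude or more when TetR is missing. An equivalent gain has not been established for transporters or for Pseudomonas. Pairing the two assays is still the first thing to try, with controls to calibrate it in your host.

**What to do**

1. Transform the whole set into the parent strain that has no tetR. Above all, include the genes that look harmless on ATc. Transform an equal mass of empty plasmid into the same batch of cells.
2. Convert the counts to colonies per microgram, then divide each value by that of the empty plasmid.
3. Judge these ratios against a known inhibitory insert and a known tolerated one. In the M. smegmatis vapC system, even non-inhibitors can lose about tenfold, so a small reduction needs repeating before you trust it.
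4. Transform the tetR strain with the same preparations and plate without ATc. If a plasmid performs badly in both hosts, prepare it again. If it fails only without TetR, that points to inhibition by the expressed gene.
5. Spot tenfold dilutions of the tetR transformants across an ATc series. Begin with 0 to 50 ng/mL and confirm that this range induces your promoter. Take any broth samples within hours, in case counts recover later.
6. Where a negative will guide further work, sequence its promoter and insert from the transformants. Blot a tagged version beside a known inhibitor, since removing the repressor does not guarantee abundant protein.

**Verdict**

Mark a transporter as inhibitory when either assay detects it, and say which one did. When both show nothing, mark it as negative at the expression achieved.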